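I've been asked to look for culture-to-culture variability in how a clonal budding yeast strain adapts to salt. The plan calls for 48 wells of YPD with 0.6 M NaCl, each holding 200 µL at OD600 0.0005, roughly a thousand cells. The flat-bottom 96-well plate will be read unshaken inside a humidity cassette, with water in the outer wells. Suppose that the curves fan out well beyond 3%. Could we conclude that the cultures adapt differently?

Most people would first ask whether evaporation concentrates the salt unevenly, but the cassette and the water-filled border should take care of that.

What bothers me is that we would be calling all the leftover variation biological, while measuring just a part of each unmixed sample. The 3% benchmark covers chance differences in starting number. When material grows in isolated spots, chance also decides how much of it falls within the detector's view, and the benchmark makes no allowance for that.

Here the spots would be microcolonies, each growing where a founder sank. The beam crosses only some of the floor, so wells with identical growth could trace different curves. We would overestimate biological variability, and might chase an adaptation mechanism to explain where some cells landed. I can't subtract the effect by calculation, either, because I don't know its size on our reader. Fanning curves from this design would not establish anything about adaptation.

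Static wells give reproducible curves when the yeast cover the floor continuously, and 0.0005 is too thin for that. I'll move to about OD600 0.01, set from a spectrophotometer reading of log-phase cells, and stay at 200 µL. First I'll pilot 0.003, 0.01 and 0.03, with at least four wells each, both with and without salt. After a day I'll examine the bottoms, including the salted wells that grew, since a lawn in plain medium doesn't guarantee one under stress. I'll take the lowest density that gives overlapping control curves and even lawns in both media. If the salted wells still show discrete colonies, I'll add more cells before interpreting their spread.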